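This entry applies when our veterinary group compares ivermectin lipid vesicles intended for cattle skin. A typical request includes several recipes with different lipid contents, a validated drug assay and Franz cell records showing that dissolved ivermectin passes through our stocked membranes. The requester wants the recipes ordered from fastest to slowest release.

1. Test every recipe, particularly the fattiest, on each membrane at matched pore size, because membranes that agree for solution can disagree for vesicles.
2. Fit cumulative release against square-root time and compare rates and lags, because interference can reorder recipes.
3. Sonicate the cut-up membranes in ethanol for 15 minutes and assay ivermectin, because trapped drug resembles sustained release.
4. Exclude membranes combining lower rates, longer lags and more trapped drug. Never approve one because solution far outruns the vesicles, since the membrane may cause that difference.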